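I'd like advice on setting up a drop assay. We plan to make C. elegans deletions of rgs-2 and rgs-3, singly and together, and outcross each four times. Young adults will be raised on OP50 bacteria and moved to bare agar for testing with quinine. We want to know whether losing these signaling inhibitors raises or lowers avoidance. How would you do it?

You'll be comparing mild and severe defects after a transfer that sets off a gradual change. Such groups needn't change at one pace, and a readout convenient for the quickest can write off the slowest. In marrow cultures, for instance, a harvest at one week makes certain progenitors seem unable to produce dendritic cells, though their output peaks in the third week.

Your gradual change is food deprivation, and the latecomer is the double mutant. For these genes, timing is known to alter even the direction of the answer. At 10 minutes the singles look defective, and at 30 they are hypersensitive. The double still looks insensitive then, making its own switch at 45 to 60.

I would therefore assay every genotype at 10, 30, 45 and 60 minutes after transfer, never reusing animals between times. Give buffer, 1 mM quinine for heightened sensitivity and 10 mM for failed responses, scoring reversal within four seconds. Run wild type at every point, because hunger lowers its avoidance, and report each phenotype with its dose and minutes off food.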